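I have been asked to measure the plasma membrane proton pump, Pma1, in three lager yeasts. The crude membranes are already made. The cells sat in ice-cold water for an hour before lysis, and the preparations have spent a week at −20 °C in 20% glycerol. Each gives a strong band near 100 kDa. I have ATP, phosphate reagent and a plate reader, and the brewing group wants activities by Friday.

The natural first move is to measure vanadate-sensitive phosphate release from these tubes. But starvation can remove about 80% of Pma1 activity, and frozen storage half the remainder, despite glycerol. Everything vanadate inhibits could then be oligomycin-sensitive background. I will harvest unstarved cells and assay their membranes that day, taking Pma1 as the rate with 40 µM oligomycin minus the rate with 400 µM vanadate, provided the background transporters respond to oligomycin. Lager yeasts may lose different amounts, so I will also retest a portion after freezing.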